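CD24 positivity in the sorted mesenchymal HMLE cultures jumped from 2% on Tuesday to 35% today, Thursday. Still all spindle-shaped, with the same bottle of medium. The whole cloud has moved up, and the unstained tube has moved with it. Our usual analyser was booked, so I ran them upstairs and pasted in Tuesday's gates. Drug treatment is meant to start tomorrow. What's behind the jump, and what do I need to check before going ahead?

The jump is almost certainly from changing analysers. Your unstained cells moved too, so the baseline has shifted, and Tuesday's gates don't apply to a machine with different optics and detector settings. A real conversion that large in two days, with unchanged morphology, is very unlikely.

You can settle it today:

1. Redraw the gates on today's files, starting with scatter, singlets and live cells. Set the CD24 boundary using a fluorescence-minus-one control if you have one, or today's unstained, leaving about 0.1 to 0.5% positive. Use the same rule on Tuesday's data.
2. If this was a multicolour panel, check that Tuesday's compensation wasn't pasted across too. Recalculate it from single stains run upstairs.
3. If you have parental HMLE cells handy, stain them alongside to confirm that true CD24-positive cells separate clearly on that machine.

If positivity falls back to a few percent, go ahead with treatment tomorrow. There's no need to re-sort or change the medium. Only if a substantial positive population remains against the proper controls would I hold off and rerun a fresh aliquot on your usual analyser first.

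For the drug experiment, collect baseline and endpoint readings on one instrument with saved settings and fresh controls. Include unstained treated cells, because drugs can increase autofluorescence and produce a similar shift.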